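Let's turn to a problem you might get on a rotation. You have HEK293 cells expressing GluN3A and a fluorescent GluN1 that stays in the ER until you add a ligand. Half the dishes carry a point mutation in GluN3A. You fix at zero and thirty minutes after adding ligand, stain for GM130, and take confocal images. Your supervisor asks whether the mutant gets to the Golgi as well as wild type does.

Can we trust colocalization? With GluN2A as the partner I would hesitate, because those receptors can reach the surface within an hour without visibly building up in the Golgi, and you would need surface staining. But these dishes contain GluN3A, and that combination does build up there by thirty minutes. So go ahead. Divide mean receptor intensity inside the GM130 mask by the mean outside it, and compare the increase between genotypes. Experience varies among labs, so make sure your wild type rises before judging the mutant.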